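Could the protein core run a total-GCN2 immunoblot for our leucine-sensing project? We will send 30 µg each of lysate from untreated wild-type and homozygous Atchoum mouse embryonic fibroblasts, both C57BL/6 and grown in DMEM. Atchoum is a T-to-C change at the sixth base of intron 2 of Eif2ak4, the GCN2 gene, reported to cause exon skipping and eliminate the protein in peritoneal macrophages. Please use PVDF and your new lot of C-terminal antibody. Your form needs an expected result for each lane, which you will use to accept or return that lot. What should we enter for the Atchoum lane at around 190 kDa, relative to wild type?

The tempting entry is "no band", but that would make an antibody lot answerable for an assumption about the allele. The routine parts of the request are sound. Background and medium are matched, 30 µg is a reasonable load, and total GCN2 needs no leucine withdrawal to be detected. Poor transfer of a large protein to PVDF would show up in the wild-type lane.

The weak point is treating Atchoum as a null in fibroblasts. A change at the sixth intronic base leaves the essential GT and the coding sequence intact. It weakens pairing with U1 snRNA, and how often such a donor is still used depends on the surrounding sequence and the cell's splicing factors. Any correctly spliced message will make normal, full-length GCN2. Undetectable protein in macrophages therefore does not establish absence in dividing embryonic fibroblasts.

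Skipping need not remove the epitope, either. An in-frame product, or one initiated downstream, could retain the C terminus, and a small deletion would be hard to resolve near 190 kDa. The macrophage result argues against an abundant, stable product of that kind and makes a reduction the best forecast, but it cannot fix the size of that reduction here.

This matters because a good antibody detecting residual GCN2 would look just like a poor one detecting a comigrating protein. With only these two lanes, the core could return a lot for being correct.

Enter: "Probably reduced relative to wild type; a residual band near 190 kDa, possibly substantial, is not grounds for rejection." I am moderately confident of a reduction, but complete loss in fibroblasts is unproven. Have the core judge the lot on a clear wild-type band that is absent from an added lane of validated GCN2 knockout lysate.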